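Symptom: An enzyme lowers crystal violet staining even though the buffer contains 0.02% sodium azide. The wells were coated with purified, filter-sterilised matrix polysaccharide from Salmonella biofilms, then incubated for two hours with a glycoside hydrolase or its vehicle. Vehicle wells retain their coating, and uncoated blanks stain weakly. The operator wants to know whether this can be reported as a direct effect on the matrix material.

Compare the enzyme wells with their vehicle controls and report the loss as a direct effect. Subtract the uncoated blank from both readings, then calculate percent remaining as 100 × enzyme absorbance / vehicle absorbance.

So little azide becomes a concern when it is supposed to silence a living, established biofilm. Cells there can stay responsive at preservative doses, and their activity can be mistaken for direct matrix damage. Such experiments may require about 6% (w/v) for two hours, with the dose chosen by following luminescence across 0.5–10% and a washout control to see whether dispersal returns.

These wells, however, hold purified, sterile polysaccharide. There are no cells to respond, and the azide is simply preserving the buffer. Raising it would add a serious poisoning hazard and a salt load without answering any question.

Keep the buffer as it is, rinse before any acidic staining step, and finish the usual replicates. Limit the claim to the isolated material, since an intact biofilm may be less accessible to the enzyme.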